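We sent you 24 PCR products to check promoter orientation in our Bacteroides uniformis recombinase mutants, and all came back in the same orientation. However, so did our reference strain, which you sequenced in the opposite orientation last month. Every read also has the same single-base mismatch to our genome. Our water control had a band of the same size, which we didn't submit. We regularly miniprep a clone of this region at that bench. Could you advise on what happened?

Your PCRs were most likely contaminated with the plasmid clone you miniprep at that bench. That would explain the band in the water control, the uniform orientation and the shared mismatch, which is probably a mutation in the clone. Carryover of an earlier PCR product is the other possibility. Your reference could have switched naturally, but that wouldn't explain the water band, so please treat all 24 results as uninformative.

The quickest check is to compare the clone's sequence with these reads and last month's reference read, and send us the water product. If the clone and water share the mismatch and orientation, you have your source. If the clone lacks the mismatch, suspect an old amplicon.

For the repeat, discard the water, working primers and opened PCR reagents. Clean the bench and pipettes with fresh 10% bleach followed by water, and set up elsewhere with filter tips and pipettes that never handle plasmid or PCR products. Prepare new templates from restreaked stocks, using different reagents from your minipreps.

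Most usefully, move at least one primer to genomic sequence outside the cloned insert and old amplicon, so neither can amplify. Run the reference and several water controls first, at 25 to 30 cycles, and resubmit once the waters are blank. Mixed peaks within the reference's invertible region would be normal.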